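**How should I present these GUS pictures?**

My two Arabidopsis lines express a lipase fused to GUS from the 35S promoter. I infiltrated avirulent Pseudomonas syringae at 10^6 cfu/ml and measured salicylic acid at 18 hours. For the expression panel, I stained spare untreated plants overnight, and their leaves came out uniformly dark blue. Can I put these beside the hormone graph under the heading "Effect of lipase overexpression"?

Dark blue leaves arise as GUS deposits dye until the stain saturates, so yours show only that untreated plants express the fusion. After 18 hours of infection, 35S output might be lower, similar or higher. Evidence for a decline is thin, and labs get differing results for reasons still unknown, so look for yourself.

Repeat with both lines and wild type, including untreated starting material and 18-hour mocks. Divide the infiltrated leaves between hormone and expression measurements.

For pictures, score midvein, secondary veins and mesophyll separately from 0 to 4. Compare treatments only within each tissue, since cell density and vacuole size affect colour. Confirm by fluorometry or immunoblot, because saturation can mask a loss. Infected transgenic divided by mock transgenic gives retention.

Your heading depends above all on infected transgenic divided by infected wild type. GUS cannot provide this, as it misses the native lipase, whose induction could eliminate your transcript lead. Measure total lipase RNA and protein against references verified as steady during infection, and keep the heading only if the excess survives.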